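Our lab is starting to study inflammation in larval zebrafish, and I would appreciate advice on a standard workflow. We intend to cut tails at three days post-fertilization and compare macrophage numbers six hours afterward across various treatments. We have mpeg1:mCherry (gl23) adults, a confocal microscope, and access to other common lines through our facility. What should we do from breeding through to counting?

The red population in gl23 larvae contains some neutrophils as well as macrophages. With mpx:GFP (i114) alongside it, expect around 15% of labeled cells at a six-hour tail wound to show both colors. These cells look and move like neutrophils, so a simple red tally runs high.

1. Breed the two lines together and keep larvae with both reporters, even for experiments concerned only with macrophages.
2. Capture both channels through the tail's thickness, calibrating thresholds and bleed-through on single-reporter siblings.
3. Within a fixed wound region, examine each slice for red-only (R), green-only (G) and uniformly double-colored (D) cells. Separate touching cells, and put red cells with green phagosomes in R.
4. Report R as macrophages and G + D as neutrophils. This assignment matters most.
5. Log D/(R + G + D) for each treatment.

Do not substitute a standard discount. Overlap is nearer 2% with mpx:mCherry and mpeg1:GFP, and both estimates come from one laboratory. A brief movie provides a check, since D cells should be rounder and quicker than R cells.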